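When you confirm CRISPR activation of Cnr1 by western blot in mouse neurons, the strongest band can hide the response. In cortical cultures, the Immunogenes anti-CB1 antibody shows a fainter band near 45 kDa rising about two- to fivefold, while the dominant band near 33 kDa shows no clear change. In well-transduced mouse hippocampus, the upper band alone rises, nearly doubling. Measuring only the dominant band would suggest failure, even though activation raises Cnr1 mRNA in cultures and strengthens agonist responses in slices.

Results differ between labs, so check the pattern in your own samples. Confirm that mRNA has risen, then blot a twofold dilution series of control and activated lysates. Measure each band within its linear range, because saturation can make a strong band look constant.

The bands could be differently glycosylated or spliced forms of CB1, but why only the upper one rises is unknown. A cross-reacting protein is less likely, because both bands seem to vanish in knockout brain, though that evidence is thin. Even sound knockout validation shows only that a band depends on the gene, and does not guarantee that it tracks increased expression.

Summing the bands dilutes a selective change. Tripling a band that contributes 20% of the signal raises the sum only 1.4-fold. Summing is still right when you want total protein and every band is confirmed as the target and detected comparably. In that case, the upper band alone would overstate the rise. Ordinary quantification also works when all bands change by the same factor, or when a validated antibody gives one band.

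If only one band rises, confirm the result with a second antibody or a functional assay. The Cayman anti-CB1 antibody, for example, detects the increase in activated cultures without the doublet. If no band rises, try another antibody before concluding that the protein is unchanged. With the Immunogenes antibody, the 45 kDa band is the first to try as your primary readout. The pattern is not established for other targets or species, but measuring bands separately costs little, so do it there too.

Normalize each band to a loading control such as β-actin, and divide by the mean for that same band in controls. Report a separate fold change for every band, labeled by apparent mass, including any that stay unchanged.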